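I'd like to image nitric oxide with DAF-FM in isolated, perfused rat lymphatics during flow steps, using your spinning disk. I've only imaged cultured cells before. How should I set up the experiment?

Start with contractions blocked, because movement will swamp the signal.

1. Cannulate a short, two-valve segment close to a coverslip bottom, inlet upstream of the valves. Equilibrate at 37°C and 3 cmH₂O.
2. Load 5 µM DAF-FM diacetate luminally for 30 minutes without albumin or phenol red, then wash for 20.
3. Add 1 µM nifedipine.
4. Take small stacks every 30 seconds with minimal 488 nm power, ideally using our longest working distance water objective.
5. Record five minutes each at gradients of 0, 2 and 4 cmH₂O, moving the reservoirs equally and oppositely to hold mean pressure.
6. Finish with an NO donor as a positive control.

Compare fluorescence slopes, since the dye reacts irreversibly. Run separate no-flow and L-NAME (100 µM) controls, and bring a spare vessel for setting exposure. If you need longer mesenteric segments, which may release little NO at these gradients, try 1 mM luminal L-arginine, but omit it when testing L-NAME, since they compete.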